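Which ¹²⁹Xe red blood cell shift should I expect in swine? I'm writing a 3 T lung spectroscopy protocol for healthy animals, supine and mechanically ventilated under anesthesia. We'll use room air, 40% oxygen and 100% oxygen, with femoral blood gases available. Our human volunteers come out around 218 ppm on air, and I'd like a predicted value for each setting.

Plan on roughly 211 ppm for air, 209 for 40% and 207 for 100%, then calibrate against arterial oxygen pressure (PaO₂) in your own swine. The room-air value rests on sparse evidence, so confirm it yourself.

Human values give you both the wrong starting point and the wrong slope. A saturation curve also misses the last 2 ppm, which occurs with arterial blood already saturated. The reason for this behavior remains unknown.

Begin with a 40%, 100%, 40% sequence, before any gadolinium and at equal lung inflation. Twenty minutes of settling works for the first two scans, while the third must wait for baseline PaO₂. Draw blood before each. Initialize the fits from your averaged swine spectrum, and track the distance between the red cell and membrane peaks.

If that distance ignores a rise in PaO₂, shelve my numbers and inspect regional maps. If it shrinks without rebounding, look at elapsed time or lung changes. If it shrinks and rebounds, add air and intermediate mixtures in random order, and use the resulting curve.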